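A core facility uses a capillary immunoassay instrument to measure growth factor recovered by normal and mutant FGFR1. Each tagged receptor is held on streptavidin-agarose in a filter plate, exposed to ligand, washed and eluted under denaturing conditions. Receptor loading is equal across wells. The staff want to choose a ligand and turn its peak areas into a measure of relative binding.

Each peak sums receptor-bound ligand, S, and resin-bound ligand, B. The measured ratio is therefore (S_mutant + B)/(S_normal + B), which approaches one as B grows. Subtracting a dominant B leaves mostly noise, so B must be small from the outset.

FGF1 can bind streptavidin-agarose strongly, so begin with FGF2 despite its greater positive charge. Apply 5 µg per well, wash with buffer containing 0.3% Nonidet P-40, and finish with PBS. Because this background is poorly characterized, measure B using ligand on empty resin, and confirm that it is small before subtracting.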